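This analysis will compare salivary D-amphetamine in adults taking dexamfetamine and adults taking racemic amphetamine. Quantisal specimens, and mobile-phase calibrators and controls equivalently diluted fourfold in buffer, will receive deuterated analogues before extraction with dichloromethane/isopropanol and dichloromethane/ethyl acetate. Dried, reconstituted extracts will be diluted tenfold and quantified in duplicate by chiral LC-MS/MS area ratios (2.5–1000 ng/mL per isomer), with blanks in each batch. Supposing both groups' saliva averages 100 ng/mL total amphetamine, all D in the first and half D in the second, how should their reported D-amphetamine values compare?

Chiral separation measures the D-isomer on its own, so the expected values follow from its share of the total. The fourfold buffer dilution is matched in the calibrators, and the later tenfold dilution affects analyte and internal standard alike, so neither needs a further correction.

Saliva varies between donors and could alter extraction or ionisation relative to saliva-free calibrators. However, the deuterated analogues are added before extraction and elute with, or very close to, their respective isomers, so those effects largely cancel in the area ratio. Extraction and dilution also leave little matrix to cause suppression. Erasing the expected difference would require a twofold bias between groups that affected the analyte but spared its standard, which is implausible. Salivary pH does influence how much amphetamine enters saliva, but the stated concentrations already include that effect.

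The dexamfetamine group should therefore average about 100 ng/mL D-amphetamine and the racemic group about 50 ng/mL, a ratio of roughly two to one. The racemic group should also show about 50 ng/mL L-amphetamine, while L should be below the quantification limit in the dexamfetamine group. Both D values lie comfortably within the calibrated range.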